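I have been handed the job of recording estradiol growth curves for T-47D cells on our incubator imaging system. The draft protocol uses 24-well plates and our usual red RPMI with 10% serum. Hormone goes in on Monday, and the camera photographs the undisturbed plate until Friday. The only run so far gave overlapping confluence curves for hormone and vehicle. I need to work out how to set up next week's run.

Those overlapping curves need not mean serum estrogen has saturated the receptor. Undisturbed cells condition their medium, which can mask estradiol's effect whatever instrument is watching. Adding more hormone or more medium would leave that material behind, so I have to take it out. I will seed near 10,000 cells/mL and allow overnight attachment. Then, at the start and every 24 hours, I will drain each well and refill it with fresh, warm medium containing estradiol or matched vehicle. This is unvalidated for imaging, so I will keep unchanged wells for comparison and check cell counts.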